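Strip the lipids from the human plasma in a malaria culture, and the drug fosmidomycin becomes roughly three times as potent. It stops the parasites from making certain essential lipids, but whole plasma lets them scavenge a substitute, probably geranylgeraniol. Their growth understates how well the drug has hit its target.

Bacteriologists meet something similar when they delete the receptor that takes iron from the blood protein transferrin. Unless loose iron is thoroughly mopped up, the mutant grows well, probably on spilled iron gathered by another transporter. In each case a second supply line makes the severed one seem minor.

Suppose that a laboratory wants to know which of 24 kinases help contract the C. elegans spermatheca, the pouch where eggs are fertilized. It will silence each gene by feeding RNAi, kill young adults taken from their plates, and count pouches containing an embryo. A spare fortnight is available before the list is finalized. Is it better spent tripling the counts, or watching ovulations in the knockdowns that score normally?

Like growth, a vacant pouch says nothing about how it was achieved, so a backup could hide a fault. The pouch's own squeeze corresponds to the parasite's lipid synthesis or the bacterium's receptor. The counterpart of scavenging may be the flexing of a crawling body. If so, larger counts would only clear a real regulator more confidently.

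Indeed, a knockdown can match controls in the count and still fail most embryo transits when the worm is held still. This is known for just one gene, and help from movement remains a conjecture.

The fortnight should go to watching. Promote genes with high counts, then immobilize live worms from the other knockdowns on 5% agarose pads with 0.05 µm polystyrene beads. Film an early ovulation until exit or for 30 minutes, alongside identically mounted controls. Start with five animals, extending to ten or more after any abnormality. Describe new hits as defective under immobilization, and strike off a kinase only when count and film both look normal.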